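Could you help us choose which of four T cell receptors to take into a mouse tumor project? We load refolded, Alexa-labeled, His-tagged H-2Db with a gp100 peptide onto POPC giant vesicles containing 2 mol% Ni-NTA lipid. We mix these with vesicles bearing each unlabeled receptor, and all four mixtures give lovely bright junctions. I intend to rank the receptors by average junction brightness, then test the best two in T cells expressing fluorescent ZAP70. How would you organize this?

Hold the ranking until you have imaged the H-2Db vesicles by themselves. Refolded, labeled class I complexes can make vesicles adhere and collect at the junction, so even an inactive receptor could give your pictures. The first four steps matter most.

1. Prepare each protein alone at your assay loading. If that is not fixed, start with 1.25–2.5 pmol per roughly 1.6 µg lipid in 200 µl for 30 minutes.

2. Run CD2 alone as a negative control and CD2 vesicles with CD58 vesicles as a positive control. Neither replaces the H-2Db baseline, because self-binding depends on the protein.

3. Using background-subtracted means, compute R = I(contact) / [I(free A) + I(free B)]. Overlap gives 1, and a lipid dye should stay close to that. An H-2Db-only value above 1 indicates self-binding. Compare means from at least three preparations.

4. Repeat the mixtures with a distinct lipid dye in the receptor vesicles. Rank on ligand–receptor junctions only, and report ligand–ligand junctions separately. Your current averages blend the two and could promote the wrong candidate.

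5. Record any patches before adding T cells, and dilute the vesicles if you need even coats. At a cell contact, divide by that single vesicle's free-membrane intensity, leaving out places where it touches other vesicles.

6. Confirm recognition with a weaker peptide on H-2Db. Both enrichment and ZAP70 recruitment should fall. A batch that binds itself can still show this dependence on affinity, so you need not discard it.

The evidence for self-binding comes from a single laboratory and leaves open whether it is native or caused by refolding, dye or aggregates. If that matters, compare freshly size-excluded and mostly unlabeled protein, and titrate the density. Do not assume that it also happens on your tumor cells.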